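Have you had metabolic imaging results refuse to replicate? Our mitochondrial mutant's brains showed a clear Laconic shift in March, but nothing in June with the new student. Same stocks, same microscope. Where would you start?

My best bet is a difference in preparation, because brain lactate shifts within minutes with oxygen supply, anaesthesia and bath sugar. First, have one person reanalyse both raw datasets blind and compare the settings. If June's controls rose to the mutant level, suspect stressed preps; if the mutants fell, suspect the flies.

I'd check these in order:

1. Handling may have changed. Watch the student do a prep, then standardise anaesthesia, fresh saline, perfusion and time to imaging.
2. The measurement may have lost sensitivity. Match laser power, gains and background subtraction, and confirm that 10 mM lactate raises mTFP/Venus.
3. The flies may differ, since summer temperature, food and age affect mitochondrial phenotypes. Rear both genotypes together, verify the mutation and check for balancer loss.
4. March may have overestimated the effect, especially if it came from one cross or counted regions as replicates. Recalculate per brain and per day.

The quickest deciding experiment is to have the March operator and the student each image about six mutants and six controls from the same crosses, blinded and interleaved. Finish each brain with 5 mM azide, since a small rise suggests it was already hypoxic or near saturation.

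If neither person sees the shift despite good sensor responses, outcross or recover a backup stock and measure head lactate biochemically before building on March.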